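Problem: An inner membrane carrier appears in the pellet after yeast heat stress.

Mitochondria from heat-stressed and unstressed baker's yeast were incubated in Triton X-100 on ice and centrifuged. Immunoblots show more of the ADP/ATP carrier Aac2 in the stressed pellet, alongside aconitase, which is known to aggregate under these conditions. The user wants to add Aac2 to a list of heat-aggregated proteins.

Listing Aac2 now could mistake poor extraction for aggregation. Mild detergent can leave membrane proteins in readily dispersed material that sediments beside resistant aggregates.

Divide fresh stressed and unstressed lysates. Before centrifuging, sonicate one portion of each in its detergent, initially with eight 5-second pulses on ice. Spin all portions alike and compare pellet/(pellet + supernatant). Aconitase should remain pelleted after stress, and porin should dissolve. List Aac2 if its stress-induced excess persists. If it is released, record it as detergent-insoluble but sonication-sensitive, which leaves its folding unresolved.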